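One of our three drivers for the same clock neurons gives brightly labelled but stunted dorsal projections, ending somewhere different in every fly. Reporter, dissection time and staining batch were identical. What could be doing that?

Most likely that driver is disturbing the neurons' development. Bright axons with variable endpoints suggest a real growth defect, since weak labelling would usually fade out. The mechanism is uncertain, but I'd consider these causes, in order.

1. Expression is too strong or starts too early. High levels of GAL4 or membrane-tagged reporter can be toxic, so the same reporter can be harmless with your other drivers. Use one copy of each transgene and rear at 18 to 20°C, or try a weaker reporter. You can also use tub-GAL80ts with a conventional GAL4, rearing at 18°C and shifting adults to 29°C for two to three days.
2. The insertion or genetic background affects axon growth. This is more likely if you're imaging homozygotes. Test heterozygotes and outcross for five or six generations, which should remove unlinked mutations, though not an effect of the insertion itself.
3. The axons are intact, but the reporter isn't filling them. Aggregated protein can give bright proximal segments and swellings that resemble endings. A cytoplasmic GFP should reveal the rest.

Check your existing stacks for other cell types this driver labels. If several are shorter than in other lines or EM, that implicates the line.

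The quickest way to separate the three causes is to label the axons independently in the brains showing the defect. If these are the small ventral lateral neurons, use anti-PDF (C7 from DSHB). Otherwise, use a LexA line with its own reporter. Include driver-only flies, reporter-only flies and one good driver, with about ten brains each, fixed at the same circadian time.

If the independent marker continues beyond your reporter, it's a labelling problem. Stunting only with driver plus reporter points to reporter load, while stunting with the driver alone points to GAL4, the insertion or the background. Comparing newly eclosed and two-week-old flies will also help distinguish failed growth from degeneration.

If the defect persists, use the other two drivers. Take the normal extent from those, since the short form would understate connectivity and isn't by itself evidence of a subtype. Treat any behavioural data from this one cautiously until you've checked its driver-only controls for normal rhythms in constant darkness.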